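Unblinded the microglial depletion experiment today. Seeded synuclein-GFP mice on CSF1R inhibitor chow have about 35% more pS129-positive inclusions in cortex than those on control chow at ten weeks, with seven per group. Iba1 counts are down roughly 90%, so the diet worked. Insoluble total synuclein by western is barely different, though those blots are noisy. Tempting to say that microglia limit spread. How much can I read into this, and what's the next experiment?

You can say that CSF1R inhibition increased cortical pS129 inclusions, provided the difference holds with each mouse as one data point. Limiting spread is a further step: reduced clearance, more phosphorylation or longer survival of affected neurons could look the same, and the drug also affects other macrophages. Noisy blots could easily miss 35%.

First, use your existing sections to count GFP inclusions independently of pS129, alongside NeuN, GFAP and Iba1. Inclusions in microglia or dying cells can lack pS129, so depletion might change the fraction you detect. By ten weeks, many may also be in long-lived astrocytes, so split counts by cell type. Then compare the injection site with connected regions. A disproportionate distant increase would favour spread. Remeasure insoluble synuclein by ELISA.

Next, I would compare depletion starting before injection with depletion starting two to three weeks afterwards, with early and ten-week endpoints and roughly twelve mice per group, adjusted to your variance. An effect that survives late depletion argues against microglia simply clearing the inoculum.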